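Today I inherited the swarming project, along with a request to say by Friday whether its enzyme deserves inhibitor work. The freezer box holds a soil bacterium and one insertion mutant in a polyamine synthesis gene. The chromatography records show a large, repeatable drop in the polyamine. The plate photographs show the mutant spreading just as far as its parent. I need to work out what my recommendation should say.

What do these records actually establish? They tell me that this gene feeds the cellular pool. An inhibitor might also hit a paralog that makes very little polyamine but controls swarming, and this mutant would never reveal that. I am thinking of Acinetobacter baumannii, whose motility needs PPK1A even though bulk polyphosphate depends on PPK1B. That precedent is narrow and laboratories report differing outcomes, so I must test it here.

By Friday I can search the genome with the protein sequence, list alternative enzymes for the product, and confirm which locus carries the insertion. If other copies exist, my answer is "undecided."

Then I need a mutant of each, matched for passage and phase, with swarming and polyamine measured separately. I must not discard one for having normal polyamine. If all of them swarm, I will combine the mutations.

With an inhibitor verified on every isoform, I can fit swarm diameter = genotype + treatment + genotype × treatment and run Tukey comparisons. My candidate should look like the treated parent and shrink no further, with room left to shrink. Complementation comes before any final recommendation.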